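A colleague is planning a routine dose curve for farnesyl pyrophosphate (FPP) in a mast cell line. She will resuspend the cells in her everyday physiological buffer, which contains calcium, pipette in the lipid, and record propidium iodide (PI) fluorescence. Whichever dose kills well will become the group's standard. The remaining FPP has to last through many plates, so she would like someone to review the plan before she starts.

A PI curve of this kind arises when FPP and extracellular calcium together kill the cells and let dye enter. Its position depends on the assay conditions. Judging from separate titrations in a mast cell line, direct addition to physiological buffer can require about three to six times as much lipid as dosing in plain saline and supplying calcium afterwards. Her plan could build that expense into every later plate.

The reason for the gap is unsettled. Pyrophosphates can form poorly soluble calcium salts, so some FPP may be lost as precipitate. Alternatively, cells may be more vulnerable without magnesium, glucose and pH buffering. Delaying calcium works as a recipe, but has not been shown to beat saline that already contains it.

I would have her divide one plate among three formats: her usual buffer, saline with calcium first, and saline with calcium last.

For the last of these, she should wash the cells twice in calcium-free PBS and dispense 100,000 per well in 80 µL calcium-free saline containing PI. KCl must stay at 0–5 mM, as high potassium slows or prevents death. Next she adds 20 µL FPP in saline, for final doses of 0, 6, 9, 12, 18, 30 and 60 µg/mL. Ten minutes later she brings CaCl₂ to 2 mM.

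The other formats get the same doses and final calcium, with calcium present before FPP. She also needs wells with FPP alone, wells with calcium alone, and protected wells given 100 µM triphenylphosphine oxide 20–30 minutes beforehand. She should read each well for about an hour from the moment it holds both reagents, and look for precipitate.

If calcium-last saline needs the least FPP, she should adopt it. If the two salines beat her buffer equally, she should take the simpler calcium-first version. Otherwise, she should keep her buffer.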